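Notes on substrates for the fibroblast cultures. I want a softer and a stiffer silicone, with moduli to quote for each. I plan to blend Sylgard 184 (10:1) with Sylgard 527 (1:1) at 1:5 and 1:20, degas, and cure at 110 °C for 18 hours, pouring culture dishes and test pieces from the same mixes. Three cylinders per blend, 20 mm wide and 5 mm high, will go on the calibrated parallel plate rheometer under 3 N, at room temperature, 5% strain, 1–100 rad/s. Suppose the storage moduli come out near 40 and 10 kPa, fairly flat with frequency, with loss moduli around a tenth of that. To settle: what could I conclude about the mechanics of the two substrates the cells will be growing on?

Picture a fibroblast settling onto your silicone. It attaches to adsorbed protein, spreads over tens of minutes, and pulls for seconds to minutes at a time, all at 37 °C. Does it meet the material you measured at room temperature? Silicone is far above its glass transition at both temperatures, and rubber elasticity scales roughly with absolute temperature, so warming changes the modulus by only about 5%. That is negligible beside a fourfold difference, as is brief cooling during a medium change. After 18 hours at 110 °C, little curing remains to happen in the incubator, and medium barely swells the network.

The cell also pulls more slowly than your rheometer oscillates. Substantial relaxation could make the surface feel softer, but a flat spectrum and a loss tangent near 0.1 suggest a stable network. Slow pulls might meet a modulus lower by a few tens of percent at most, as a rough estimate, with the contrast preserved.

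You can conclude that the cells will grow on two predominantly elastic substrates differing about fourfold in stiffness, with 1:5 the stiffer. Quote shear storage moduli of about 40 and 10 kPa, stating the temperature, strain and frequency. Since silicone is nearly incompressible, these correspond to Young's moduli of about 120 and 30 kPa. Those bulk values apply to layers thick enough to hide the dish (roughly 100 µm or more) without a plasma-hardened skin. Use glass dishes for the cure, since polystyrene warps at 110 °C.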